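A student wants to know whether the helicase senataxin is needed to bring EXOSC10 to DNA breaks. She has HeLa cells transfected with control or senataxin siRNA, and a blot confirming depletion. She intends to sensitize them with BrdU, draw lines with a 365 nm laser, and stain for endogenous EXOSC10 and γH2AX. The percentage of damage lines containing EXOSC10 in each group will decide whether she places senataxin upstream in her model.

Consider what makes a line score as positive. As a rough model, let T be total nuclear EXOSC10, f the fraction available outside nucleoli, and r the share of that pool recruited. The added signal at the line is then S = r × f × T, and it counts only if it stands out in the image.

The student's question concerns r. However, EXOSC10 is mostly nucleolar, so f is probably small, and bright nucleoli dominate the picture. Both groups can therefore look negative even when r differs.

It follows that she should raise f equally in both, by adding 40 nM actinomycin D one hour before each dish is irradiated. Preferential inhibition of RNA polymerase I moves EXOSC10 into the nucleoplasm. Micromolar doses also inhibit polymerase II and lower r itself, defeating the purpose.

She should verify equivalent release and check background γH2AX in unirradiated cells from both groups, then fix irradiated cells at 30 minutes and score 20–30 per preparation across three experiments. The gain has not been quantified, so she should also irradiate a drug-free dish.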